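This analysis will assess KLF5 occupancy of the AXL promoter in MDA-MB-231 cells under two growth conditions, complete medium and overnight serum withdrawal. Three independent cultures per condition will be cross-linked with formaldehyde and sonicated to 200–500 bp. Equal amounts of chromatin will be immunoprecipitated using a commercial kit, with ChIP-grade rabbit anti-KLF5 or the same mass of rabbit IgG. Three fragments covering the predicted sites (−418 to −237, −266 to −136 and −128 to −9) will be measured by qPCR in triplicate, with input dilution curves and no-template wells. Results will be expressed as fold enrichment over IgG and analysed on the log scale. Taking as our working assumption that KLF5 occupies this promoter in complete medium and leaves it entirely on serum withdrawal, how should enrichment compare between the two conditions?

If I imagine this giving the wrong answer with clean blanks, good dilution curves and low IgG, the step I would suspect is the pull-down itself. IgG reports what sticks to beads and generic antibody, but it cannot report what this particular antibody captures besides KLF5. Open promoters are prone to such background, and all three amplicons lie in one promoter, so none serves as a negative region.

How much would that matter? To erase the difference, nonspecific recovery would have to swamp the real signal, or rise on serum withdrawal enough to replace it. With the same antibody, cell line and chromatin amount, I expect broadly similar background in both conditions. It could leave the starved samples at perhaps twofold over IgG, as a rough figure, but real occupancy would add signal on top. If starvation makes the promoter less accessible, background should fall too. Nothing here suggests that a ChIP-grade antibody would be dirty enough to hide complete loss of binding.

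I also wonder whether the three fragments can give separate answers. They span only about 410 bp, comparable to the sheared chromatin, so one occupied site could enrich all three. That limits any claim about which site is bound, but leaves the comparison between conditions intact.

So, on the working assumption, I expect clearly higher enrichment in complete medium, plausibly several-fold over IgG, falling to about one or slightly above after serum withdrawal. On the log scale, that is a positive value dropping towards zero, probably for all three fragments together. A small residual would not by itself demonstrate remaining KLF5, and an unbound region would help interpret it, but the design should show the predicted decrease.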